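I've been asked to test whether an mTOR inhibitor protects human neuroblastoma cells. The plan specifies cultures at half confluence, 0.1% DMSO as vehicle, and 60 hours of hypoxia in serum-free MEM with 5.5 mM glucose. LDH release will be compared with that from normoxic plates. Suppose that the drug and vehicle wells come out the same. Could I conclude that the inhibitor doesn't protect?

What strikes me is that the background conditions may already do what the treatment is meant to do. When harm comes from using energy faster than it can be replaced, anything that cuts consumption can protect. If the controls are already economising, further savings won't show.

Inhibiting mTOR slows translation, but so does taking away serum. With glucose to live on, starved neuroblastoma cells can come through hypoxia almost undamaged, apparently because they spend less ATP making protein. Equal readings could therefore mean that neither group was hurt, and I might discard an effective drug. A negative result is informative only if the hypoxic vehicle wells release clearly more LDH than the normoxic ones.

I'll propose keeping 10% fetal calf serum in the exposure medium, gassed with 95% N₂/5% CO₂ for about 15 hours, and subtracting cell-free blanks. Since the serum effect comes from one line and the picture across labs is mixed, I'll first try our cells with and without serum, at both oxygen levels, for 24, 48 and 72 hours.

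Once I have substantial but incomplete injury, I'll test the inhibitor beside 5 µg/mL cycloheximide, which ought to protect. If the inhibitor works too, I'll measure protein synthesis before crediting it with anything beyond lowering energy demand.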